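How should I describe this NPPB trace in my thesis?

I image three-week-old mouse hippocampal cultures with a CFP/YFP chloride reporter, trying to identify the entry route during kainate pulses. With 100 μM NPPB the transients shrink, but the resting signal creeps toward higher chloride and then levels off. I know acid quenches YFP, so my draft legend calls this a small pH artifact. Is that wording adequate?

You can't call it pH yet. NPPB can depolarize neurons, and just 10 mV raises the level toward which passive chloride moves by about half. Since some routes stay open, resting chloride can climb even while your transients shrink.

The most useful experiment is to swap chloride for gluconate until about 8 mM remains outside, which removes the inward gradient. Establish a baseline with tetrodotoxin and vehicle, add NPPB alone, and allow three to four minutes. Compare that with the same procedure in normal saline. If the creep vanishes, influx is likely. If it survives, pH or an optical effect becomes the better guess. A pH indicator helps, as the swap itself can disturb pH.

Next, measure what NPPB does to voltage, preferably with gramicidin patches, which preserve internal chloride. Passive influx needs the membrane to sit above the chloride reversal potential, and chloride-loaded cells may never get there.

Support for the voltage explanation is still slim, so write "consistent with" unless voltage clamp abolishes the creep. Give baseline, peak and recovery as separate measurements.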